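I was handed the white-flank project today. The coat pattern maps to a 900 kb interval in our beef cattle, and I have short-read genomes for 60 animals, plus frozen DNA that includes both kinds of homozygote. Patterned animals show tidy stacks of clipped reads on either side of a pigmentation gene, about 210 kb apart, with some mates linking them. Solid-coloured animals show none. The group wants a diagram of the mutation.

Most people would start by joining the stacks into one 210 kb rearrangement. But if patterned cattle carry sequence the reference lacks, its reads could stick to a short repeat at an untouched site, clipping just as tidily and tracking the coat just as well.

So I need long-range PCR and long reads across each stack, from both homozygotes, with generous extension times. I'll build whatever allele I recover into the reference and realign all 60 animals. The diagram waits until both stacks are gone, since a leftover suggests misassembly or another variant.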